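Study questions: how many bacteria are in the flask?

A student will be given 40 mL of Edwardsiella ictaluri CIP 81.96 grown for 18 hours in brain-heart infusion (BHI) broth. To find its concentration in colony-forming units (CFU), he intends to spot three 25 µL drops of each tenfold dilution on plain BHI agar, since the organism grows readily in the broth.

**1. What will he see, and why does it matter?**

He will see patches, which is how this strain grows on plain BHI agar. A viable count requires individual colonies, and good growth in broth does not guarantee them.

**2. How should he prepare and incubate his plates instead?**

He should include bovine liver catalase at 100 U/mL, which gives countable colonies of CIP 81.96. For 500 mL of agar, he needs 20 mg of a 2,500 U/mg powder, freshly dissolved and filter-sterilized. He adds it once the autoclaved agar has cooled to 45–50 °C, pours promptly and keeps the plates cold and dark. After spotting, he incubates overnight at 30 °C and checks for latecomers at 48 hours.

**3. If the millionfold dilution were then to average 20 colonies per drop, what should he report?**

CFU/mL equals the mean count times the dilution factor, divided by the drop volume in millilitres: 20 × 10⁶ ÷ 0.025. He should report 8 × 10⁸ CFU/mL on catalase BHI agar.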